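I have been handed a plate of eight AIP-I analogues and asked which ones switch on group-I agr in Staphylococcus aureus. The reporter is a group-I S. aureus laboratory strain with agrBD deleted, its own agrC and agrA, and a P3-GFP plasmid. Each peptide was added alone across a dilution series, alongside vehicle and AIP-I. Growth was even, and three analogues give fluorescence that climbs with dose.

Can I take a rising signal at face value? I would hesitate if AgrC and AgrA had been moved into Bacillus subtilis. There, a peptide that inhibits natively can activate when added alone, with AIP-III reaching around 70% of the cognate response on AgrC-I. Basal AgrA activity can also squeeze the window to about twofold. With such data I would need competition assays and a return to the native species before claiming a direction.

These cells, though, are S. aureus. The receptor sits in its own membrane and signals to its own AgrA, in the species I was asked about. No result has to carry over between hosts, so the ordinary reading holds.

I will subtract blanks, divide fluorescence by OD600, and express each increase over vehicle as a fraction of the increase with saturating AIP-I. Then I will fit the curves and give an EC50 and a maximum wherever there is a plateau. The three analogues go into my report as activators, and the other five as showing no activation at these doses.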